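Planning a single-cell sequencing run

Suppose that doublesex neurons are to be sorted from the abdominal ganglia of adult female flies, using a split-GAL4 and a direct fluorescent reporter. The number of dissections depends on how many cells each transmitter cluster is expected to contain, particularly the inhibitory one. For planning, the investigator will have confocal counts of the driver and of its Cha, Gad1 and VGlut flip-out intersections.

It is tempting to predict each cluster by dividing its intersection count by the driver count. This assumes that both reporters sample the same population. For a split-GAL4 in this ganglion, however, the three intersections can add up to roughly twice the parent. How many drivers behave this way is unknown, so tabulate each genotype's count, spread and number of animals, and check the sum against the parent. Rescaling the counts to total 100% would merely hide a mismatch.

The forecast should come from the genotype that will enter the sorter. Stain about six of its ganglia for the reporter, nuclei and GABA, for which a 1:100 antibody dilution is workable. Use identical imaging settings and score blind. Calculate f as the number of cells positive for both GABA and reporter, divided by all reporter-positive cells.

Among N recovered neurons, expect about f × N to be GABA-positive, provided that cell types survive sorting equally. Leave the cholinergic and glutamatergic cluster sizes open. To obtain k GABA-positive cells, schedule enough dissections to recover at least k/f neurons.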